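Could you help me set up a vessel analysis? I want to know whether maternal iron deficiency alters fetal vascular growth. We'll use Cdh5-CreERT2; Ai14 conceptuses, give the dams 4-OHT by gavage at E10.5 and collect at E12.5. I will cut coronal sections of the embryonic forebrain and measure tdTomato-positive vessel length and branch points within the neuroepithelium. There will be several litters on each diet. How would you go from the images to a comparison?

Segment the vessels directly from tdTomato, applying one rule to both diets. This driver marks endothelium as intended, and the red network in your sections can be read as vasculature.

The same cross and schedule do cause trouble in the placental labyrinth. There, labeled trophoblast borders maternal blood spaces, so fetal vessels must be identified by Endomucin, with MCT1 to check the trophoblast. You are measuring forebrain, which contains no trophoblast, so you have no need for that co-stain.

Here is how I would run it.

1. Keep the dose, fixation and section thickness constant, and record each embryo's developmental stage. Choose sections at matching anatomical levels, because vascularization differs across the forebrain.
2. Acquire confocal stacks of equal depth at fixed settings, avoiding saturation. Use a Cre-negative littermate to establish background.
3. Code the files so that you cannot see the diet. Outline the neuroepithelium on a nuclear counterstain, leaving out the plexus on the brain's surface.
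4. Threshold tdTomato and remove isolated cells by size and shape, since the driver can also label cells of the blood lineage. Compare a few masks from each group with the raw images to confirm that they follow continuous vessels.
5. Skeletonize the masks and prune tiny spurs with a fixed cutoff. Divide total length and branch number by the tissue volume sampled.
6. Average the sections for each embryo. Because the diet is given to the dam, compare litter means or fit a mixed model with litter as a random effect.

Report the differences in length density and branch density with confidence intervals, and go ahead with tdTomato as your vessel marker.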